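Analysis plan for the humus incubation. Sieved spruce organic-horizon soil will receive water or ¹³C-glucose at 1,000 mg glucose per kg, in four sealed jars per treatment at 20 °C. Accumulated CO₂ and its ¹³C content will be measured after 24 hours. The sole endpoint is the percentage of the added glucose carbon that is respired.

The usual analysis partitions CO₂ by isotope, and it can mislead when the native share is read as decomposition, since large glucose pulses lower native respiration in this soil while raising gross nitrogen mineralisation. Our endpoint concerns only the added glucose and requires no such reading. With A as atom% ¹³C, we will calculate:

Glucose-derived CO₂-C = total CO₂-C × (A_amended − A_control)/(A_glucose − A_control).

We will express this as a percentage of the 400 mg carbon added per kg and proceed without nitrogen assays.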